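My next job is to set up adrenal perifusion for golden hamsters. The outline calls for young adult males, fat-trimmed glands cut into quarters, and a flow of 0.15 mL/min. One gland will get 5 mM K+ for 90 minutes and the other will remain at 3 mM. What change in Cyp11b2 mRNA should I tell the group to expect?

I'm tempted to predict a rise from textbook physiology, but that means forecasting isolated tissue of one sex from whole animals in general. Excision removes nerves and circulating signals, and I can't assume that every donor's tissue manages equally well alone.

Mice give me grounds for doubt. Both sexes raise aldosterone with dietary potassium, yet this step doubles the transcript, roughly, only in female fragments. The flat male response is unexplained and rests on sparse evidence. If hamsters are similar, I could get 1.0-fold and blame the rig.

I'll promise no number. Since the mouse assay calls for females, I'll pilot female hamsters beside the males and analyze each separately. Female C57BL/6 mice, given the usual though unvalidated overnight potassium restriction, should show a one-cycle shift if the rig works. I'll use male hamsters only if they demonstrably respond.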